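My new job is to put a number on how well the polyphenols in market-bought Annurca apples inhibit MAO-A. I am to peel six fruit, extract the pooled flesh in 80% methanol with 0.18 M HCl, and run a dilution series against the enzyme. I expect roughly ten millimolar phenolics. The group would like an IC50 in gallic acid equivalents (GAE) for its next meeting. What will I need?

Expressing the crude IC50 in GAE would quietly hand all the inhibition to phenolics. But this solvent also brings along thaumatin-like protein, whose fraction inhibits MAO-A at low micromolar concentrations. My crude number can only describe the whole extract.

So I need a gel first: reducing 15% SDS-PAGE, extract from 20–35 mg of flesh, a known protein amount next door, and Coomassie stain. I expect a band at about 33 kDa.

Given that band, I will put part of the extract over Superdex 75. Protein should leave around 0.6 column volumes and polyphenols around 0.9 and 1.3. The last pool needs 1 mL of 1 M NaOH and quick neutralisation. Then I will check that the pools are band-free and measure GAE recovery.

Above all, I must save crude from this batch to assay beside the fractions and recombined pools, with matching blanks. No change, allowing for recovery, means protein matters little. A loss means protease treatment and phenolic analysis before I blame the protein itself.

I will present the recombined pools' IC50 as the polyphenol figure.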